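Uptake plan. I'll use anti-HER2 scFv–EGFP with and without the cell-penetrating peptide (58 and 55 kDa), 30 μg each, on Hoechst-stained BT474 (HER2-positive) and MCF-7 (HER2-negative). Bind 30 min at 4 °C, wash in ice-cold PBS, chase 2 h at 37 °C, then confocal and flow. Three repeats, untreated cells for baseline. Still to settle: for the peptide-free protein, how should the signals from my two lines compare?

Without the peptide, retention through the cold wash depends on the scFv binding HER2, and only retained protein can enter during the chase. BT474 carries roughly a million receptors per cell, while MCF-7 has tens of times fewer.

The lines also differ in size and autofluorescence, so their backgrounds will not cancel in a raw ratio. Subtracting each line's own untreated baseline deals with that. They may also traffic the protein differently, which matters because EGFP dims in acidic endosomes and lysosomes. To erase the contrast, however, BT474 would have to lose well over 90% of its signal while MCF-7 kept its own. That is unlikely in two hours, because HER2 internalises slowly and largely recycles. The same scFv meets the same receptor in both lines, so dissociation during the chase should lower the signals without reversing their order.

BT474 should therefore be clearly brighter by both flow and confocal, with MCF-7 at or just above baseline. The BT474 signal should appear mainly at the membrane, with some intracellular puncta. Flow will report surface and internal protein together, so the confocal sections should be used to judge how much has entered.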